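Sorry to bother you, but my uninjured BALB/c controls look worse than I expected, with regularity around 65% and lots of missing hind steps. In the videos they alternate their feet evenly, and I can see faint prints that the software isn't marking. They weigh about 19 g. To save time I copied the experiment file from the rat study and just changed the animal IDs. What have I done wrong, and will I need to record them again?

Your mice are probably walking normally, and the copied file has brought the rat detection settings with it. A 19 g mouse makes much fainter prints, so hind steps fall below the threshold and drag regularity down. Since you can see the prints, there is a good chance you can rescue the recordings.

1. Back up the experiment, then lower the green intensity threshold on a few runs until the hind prints appear without background speckle. If your version won't allow this after acquisition, ask the manufacturer about reprocessing.
2. Reclassify those runs and compare them with the video. Healthy BALB/c mice crossing steadily should reach roughly 80% regularity or more, though normal values vary with strain and lab. If the marked steps match the video, apply that threshold to every run.
3. Check the calibration. If the camera has moved since the rat study, distances and areas will be wrong, although timing and regularity are unaffected.
4. Record again if the prints remain too faint or small, because gain and camera height can't be changed afterwards. Use a fresh experiment with the camera lowered, the corridor narrowed and a new calibration, then tune detection on your lightest mouse and check the run criteria.

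If you change the gain or camera position for the injured mice, redo the controls too, as print area and intensity won't be comparable. Save the working setup as a mouse template for next time.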